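A hasty observer, seeing collagen on electrodes taken out of a brain, records it all as scarring. Some may be pia, the healthy membrane over the cortex, dragged onto the tips during removal. Measuring it again merely repeats the overestimate.

Extra PCR wells are equally powerless when primers for the long form of mouse heart triadin sit in its final exons. Another RNA contains those exons and gives an identical product. In both cases, a signal with two sources is booked to one.

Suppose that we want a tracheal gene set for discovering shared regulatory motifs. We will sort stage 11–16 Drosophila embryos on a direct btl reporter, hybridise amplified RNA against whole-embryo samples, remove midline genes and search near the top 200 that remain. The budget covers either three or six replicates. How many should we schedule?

Every replicate would use the same single criterion of identity, and whatever else meets it will return each time. Like the pia or the second RNA, other labelled tissues add a reproducible signal. Six replicates would make their genes more convincing, and their motifs could be mistaken for tracheal ones.

The btl enhancer is unsuitable as the sole sorting label here. It reaches amnioserosa, lateral ectoderm and endoderm, whose genes survive the midline filter, and trachealess enrichment is only about twofold. Settle the label before the replicate number.

1. Obtain another enhancer, or two labels expected to overlap only in trachea.
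2. Survey whole embryos at high gain throughout stages 11–16.
3. Pilot several gates, with qPCR for trachea, every other labelled tissue and one unlabelled tissue.
4. Once tracheal markers clearly dominate, spend the remaining budget on replicates.
5. Check the gene set against in situ patterns before searching for motifs.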